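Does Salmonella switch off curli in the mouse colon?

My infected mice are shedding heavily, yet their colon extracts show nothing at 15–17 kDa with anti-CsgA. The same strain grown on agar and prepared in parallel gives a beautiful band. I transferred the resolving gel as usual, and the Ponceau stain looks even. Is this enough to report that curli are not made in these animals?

Not yet, because you may have discarded them with the stacking gel. Tissue curli can withstand the one formic acid treatment that dissociates agar-grown fibers, so they never leave the well.

Suspend the washed, SDS-insoluble pellet from 50 mg tissue in 500 µL of 90% formic acid in a hood. Freeze it (−80°C, one hour) and lyophilize it (24 hours, acid-compatible equipment). Complete three such rounds, then blot with the wells attached, looking for monomer and dimer. Three may not always suffice, so repeat if signal remains only in the well, checking specificity against uninfected colon.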